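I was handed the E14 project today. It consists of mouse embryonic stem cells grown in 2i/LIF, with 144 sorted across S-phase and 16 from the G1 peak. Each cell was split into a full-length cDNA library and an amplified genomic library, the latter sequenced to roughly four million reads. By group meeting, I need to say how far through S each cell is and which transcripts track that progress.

My habit would be to start with CellCycleScoring, but its G1 label only means that two scores came out negative. I might expect that in a quarter of these cells if the scores centered on zero. With coarsely matched controls they needn't, so I should be ready for a G1 majority, with sparse S calls early and G2/M calls late. That wouldn't justify blaming the sort.

The DNA must set my axis. I'll count reads in 80 kb bins, correct against the 16 controls and run a two-state hidden Markov model. After masking X, abnormal chromosomes and blacklisted regions, I'll take the percentage of bins replicated and retain cells at 10–90%.

Borrowed markers are unlikely to fit, so I'll model each gene's log expression against that percentage with a generalized additive model. I'll require a false discovery rate below 0.05 and TPM of at least 1 in at least 20% of cells.

Their diffusion map should follow replication, and Plk1 should rise along it in independent stem cell data. I can claim ordering within S only.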